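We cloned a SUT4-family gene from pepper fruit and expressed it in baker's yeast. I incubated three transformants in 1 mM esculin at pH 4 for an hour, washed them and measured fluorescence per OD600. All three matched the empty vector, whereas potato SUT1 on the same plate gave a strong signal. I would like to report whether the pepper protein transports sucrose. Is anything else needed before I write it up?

Yes, repeat the assay with more esculin. The usual 1 mM suits high-affinity proteins like SUT1 but can leave a functional SUT4 entirely at background, so your positive control cannot validate this negative.

Uptake follows v/Vmax = S/(Km + S), where S is substrate concentration. If Km were 8 mM, your protein would run at 11% of its maximum at 1 mM and 50% at 8 mM. When that maximum is low too, this can decide whether you see anything.

1. Prepare 8 mM esculin in 25 mM phosphate buffer at pH 5, plus 1, 2 and 4 mM solutions. Confirm that it stays dissolved. Avoid high calcium, which inhibits transport.
2. Resuspend cell pellets in 200 µL of each solution. Include the empty vector at every concentration, since background may climb too. Shake for 60 minutes at 30 °C.
3. Centrifuge for five minutes at 1,300 × g, then give the cells two 200 µL buffer washes.
4. Excite at 367 nm, measure emission at 454 nm and divide by OD600. Choose a concentration that reproducibly separates the pepper strain from its matched control.
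5. Once uptake is detectable, optimize pH. Do not assume that more acid helps, because potato SUT1 prefers about pH 3 while potato SUT4 does better at pH 5.
6. Add 20 mM sucrose during uptake, with glucose and sorbitol in separate control wells. Expect sucrose to remove perhaps half the signal and the others much less. Such a modest excess of competitor should inhibit only partly.

These conditions rest on limited work with potato SUT4, and other labs have had mixed results, so let your own concentration series decide. If nothing exceeds background, the protein may reject esculin or fail to reach the plasma membrane. Test radiolabelled sucrose before calling it inactive, and postpone any mutant or partner comparisons until the wild type passes these checks.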